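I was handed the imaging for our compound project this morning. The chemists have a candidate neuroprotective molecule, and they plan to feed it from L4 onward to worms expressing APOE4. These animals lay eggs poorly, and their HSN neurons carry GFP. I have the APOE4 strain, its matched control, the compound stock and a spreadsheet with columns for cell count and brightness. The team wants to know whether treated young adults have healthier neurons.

Above all, I need to score the route each axon takes from the soma to the vulval muscles. An unbroken axon still counts as abnormal if it makes an additional right-angle bend, slants atypically at about 45°, or hooks toward the head. I could easily dismiss these as wiring mistakes, but in APOE4 worms they become commoner during adulthood and track egg-laying failure. Controls will teach me the two acceptable routes, which are straight ventral, or forward and then squarely ventral.

The spreadsheet won't do. Deleting ptl-1 makes somas look larger and dimmer without causing more internal hatching, and a compound might also change their appearance harmlessly.

I therefore need both strains on both vehicle and compound. Every imaging group gets FUdR from mid-to-late L4. Otherwise, internal larvae could deform the neurons, and dropping those mothers would cost me the sickest animals. I'll image 80–100 per group on adult day 3, calculate abnormal axons over scored axons, and run a chi-squared test. Traced lengths will back this up, since affected axons tend to be elongated.

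Blebbing, beading and missing processes or cells get their own blinded tally. They may be informative by day 3, but I can't rely on their appearing. Before calling any cell absent, I'll look for it by differential interference contrast.

The support for path scoring is qualitative and comes from a single lab, so I can't assume it carries over to our drug. I'll leave siblings off FUdR and see whether each score orders the groups as internal hatching does, with compound-only near control.

Finally, I'll image L4 and day 1 animals and measure how far somas sit from the vulva and nerve cord. Larval defects or misplaced somas would point toward development. If everything holds, I can claim less age-related axon dysmorphia across the treated population, though that would not establish neuronal survival.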